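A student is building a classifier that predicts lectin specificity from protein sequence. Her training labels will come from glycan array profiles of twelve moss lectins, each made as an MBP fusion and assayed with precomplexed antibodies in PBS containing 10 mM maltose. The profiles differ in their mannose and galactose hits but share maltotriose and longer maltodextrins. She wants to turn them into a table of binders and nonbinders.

Repeat the arrays with maltotriose in place of maltose before assigning any labels.

**Question 1. Why might the present profiles mislead the classifier?**

The shared hits probably belong to the shared tag. Even at 10,000 times its Kd, maltose can leave MBP on tighter-binding printed maltodextrins, with antibody clustering probably adding avidity. The model would learn MBP's preference as a property of moss lectins.

**Question 2. How should she rerun them, and why does that help?**

She should preincubate for 15 minutes and bind in 10 mM maltotriose, then include 1 mM in each wash. The competition factor, 1 + [competitor]/Kd, rises from about 10,000 for maltose (Kd 1 µM) to about 60,000 for maltotriose (Kd 0.16 µM). These amounts have not been optimized, so matched MBP alone must be shown to lose its spots while remaining recognizable to the antibody.

**Question 3. Which labels can she then trust?**

A positive label requires signal in every replicate and none in the blocked tag control. Blank α-glucan spots should be labeled unknown until tested without MBP, because maltotriose may also inhibit real binding.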